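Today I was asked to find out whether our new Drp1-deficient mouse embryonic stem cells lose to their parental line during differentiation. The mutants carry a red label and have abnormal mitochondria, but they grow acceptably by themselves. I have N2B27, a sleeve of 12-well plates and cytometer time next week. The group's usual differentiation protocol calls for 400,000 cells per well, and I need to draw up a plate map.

Seeding number is my biggest decision. Using 400,000 would give plenty of contact, yet it could hide the phenotype. Cells like these depend on ATF4, which amino acid shortage induces. Their neighbours can eliminate them only while there is proline available to repress it, so a full well probably starves them into safety.

I will centre the map on 40,000 cells of each genotype per well, with flanking conditions of 20,000 and 80,000 each. Every mixture gets monocultures with the same total. The density evidence is slim and other labs' findings are inconsistent, so this range is a necessary check. All wells will receive the same volume of medium daily, with proline at 0.2 mM.

On days three and four, I will convert red counts to expansion over input. My score is 1 − (expansion together / expansion apart), and I will keep the highest-scoring density with healthy monocultures. If scores are weak, I will try fewer cells first.

Finally, withdrawing proline for 48 hours from day one should rescue any losers.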